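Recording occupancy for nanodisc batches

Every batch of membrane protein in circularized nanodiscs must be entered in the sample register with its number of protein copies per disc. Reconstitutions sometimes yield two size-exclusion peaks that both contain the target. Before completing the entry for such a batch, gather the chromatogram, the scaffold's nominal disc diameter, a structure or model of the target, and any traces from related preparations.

1. Store each peak separately. Elution order cannot establish occupancy, because added protein replaces lipid within the closed belt and can make the disc more compact.

2. Deduct 2 nm from the nominal diameter to obtain the bilayer width. Copies that together reach this width will probably distort the disc.

3. Calculate the remaining lipids, N = 2(A − nP)/a, to gauge the loss. A is the area within the belt, n is occupancy, P is the footprint including any pore, and a is about 0.6 nm².

4. Tentatively give the later peak the higher occupancy if much lipid is lost and little protein protrudes. Support for this rule is limited, and roomy discs, large soluble domains or aggregates may follow the normal order.

5. Confirm by counting copies in cryo-EM class averages, since total masses can be similar. On calibrated gels, n is twice the target-to-scaffold molar ratio, because each disc has two belts.

6. Never copy an occupancy from another scaffold's trace. Doubly occupied discs can share an elution volume with smaller, singly occupied ones.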